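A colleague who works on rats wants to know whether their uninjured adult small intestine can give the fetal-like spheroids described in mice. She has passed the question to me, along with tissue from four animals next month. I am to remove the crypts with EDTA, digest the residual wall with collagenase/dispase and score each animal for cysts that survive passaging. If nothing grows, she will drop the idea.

The routine choice would be to embed the pellet directly in Matrigel, but that fails for most animals even in mice. Four blank cultures would therefore say little about rats. Mouse cells establish much more reliably if they attach before being covered. That evidence is from one laboratory and is not established in other species, so I will divide every digest between both formats.

For the attachment wells, I will let 150–200 µL Matrigel solidify in a 24-well plate and pipette washed cells on top in roughly 250 µL liquid EGF/Noggin/R-spondin medium. Following an hour in the incubator, I will carefully aspirate and seal the adherent cells under 100–150 µL gel. The comparison wells get equal cell input in domes. Both receive that medium with 10 µM Y-27632 for two days, then basal medium.

I will start looking around day six and count an animal as positive only if its cysts keep growing without mesenchyme or added factors. If both formats fail, I will tell her that the mouse conditions may not transfer.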